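A brain imager would naturally assume that a quick brightening of a calcium indicator means neural activity. Through a running mouse's cleared skull, however, even a calcium-insensitive protein can brighten. Blood absorbs light, and overlying vessels possibly constrict. Mice carrying the insensitive protein reveal how much needs no calcium response.

A materials chemist follows crosslinking in blends of silk and tissue matrix by their rising fluorescence. The matrix has its own glow, which drops after the reagents are added, perhaps by oxidation, making crosslinking look weaker. The mechanisms differ, but in each case a bystander affects the light being measured.

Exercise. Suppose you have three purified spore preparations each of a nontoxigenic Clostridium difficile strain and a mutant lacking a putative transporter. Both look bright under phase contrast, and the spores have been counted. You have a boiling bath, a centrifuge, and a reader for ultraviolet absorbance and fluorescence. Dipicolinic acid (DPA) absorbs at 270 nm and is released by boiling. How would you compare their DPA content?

Solution. The obvious route measures a crude mixture at a wavelength many substances share. Their contributions are then booked to the target, and a solvent blank removes none of them. Nucleotides, proteins and other absorbers correspond to the blood and matrix. They add absorbance, so a depleted mutant could appear normal. Unlike the imager, you can take your control from the very same sample.

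Spores with negligible DPA can give high A270 even unboiled, so equal boiled readings prove little. Divide each preparation into two 1 ml aliquots of about 2 × 10^7 spores. Boil one and hold one at 37°C for an hour, pellet, and calculate boiled minus unboiled A270. Then add 10 µl of each supernatant to 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, excite at 270 nm and read at 545 nm against DPA standards. If the assays disagree, trust terbium, provided that spiked DPA is recovered.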